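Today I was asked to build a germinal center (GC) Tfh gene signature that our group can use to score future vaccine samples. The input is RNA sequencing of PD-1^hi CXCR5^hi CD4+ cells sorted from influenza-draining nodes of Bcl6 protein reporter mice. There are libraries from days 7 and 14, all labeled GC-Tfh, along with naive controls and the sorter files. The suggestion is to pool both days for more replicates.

The day 7 harvest stands out, because GCs in this infection generally start after that. Cells in the sort gate then have only intermediate Bcl6, whereas at the GC peak they have far more. Pooling would dilute the mature program, and my signature might award high scores to vaccines that merely prime well.

Before touching the read counts, I will reopen the sorter files and apply constant gates. From reporter mean intensities, I will calculate (sorted gate − naive) / (intermediate PD-1+ CXCR5+ gate − naive), retaining the raw values. I anticipate about 1 on day 7 and much more on day 14. I also need GC B cell counts and GL7/IgD sections for both days, from matched mice if necessary.

Only libraries with demonstrated GCs and Bcl6 clearly above intermediate will define the signature. The others become an early comparison group, without my assuming that they are direct precursors.

The literature is divided on this pattern, so these checks must confirm it in our animals before I relabel anything.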